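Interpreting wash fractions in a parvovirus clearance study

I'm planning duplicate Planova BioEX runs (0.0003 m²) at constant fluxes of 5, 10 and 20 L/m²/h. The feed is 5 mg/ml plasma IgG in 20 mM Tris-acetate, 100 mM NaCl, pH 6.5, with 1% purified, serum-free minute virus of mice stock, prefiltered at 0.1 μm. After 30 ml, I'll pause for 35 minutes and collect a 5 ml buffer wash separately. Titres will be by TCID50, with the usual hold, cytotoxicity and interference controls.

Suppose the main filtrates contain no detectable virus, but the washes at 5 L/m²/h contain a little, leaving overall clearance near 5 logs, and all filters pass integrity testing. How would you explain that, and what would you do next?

The location of the virus is informative, because it appears only after the pause and only at the lowest flux. BioEX retains particles through the depth of its wall, and flow helps hold them at constrictions. When flow is slow or stops, retained virus can diffuse away and find a wider path on restart. At 5 L/m²/h, loading takes 20 hours and the wash over 3 hours, giving considerable opportunity for that migration.

I would consider whether spike impurities clogged the membrane and made the run unrepresentative. That would require appreciable fouling, which is unlikely with a purified, serum-free, prefiltered 1% spike at only 100 L/m². All fluxes also receive the same impurity load, and your pressure records would reveal substantial plugging. A filter defect is similarly unlikely, given passing integrity tests and clean main filtrates.

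My reading is therefore a small release of retained virus, promoted by low flux combined with flow interruption, from intact filters. Clearance near 5 logs is still effective, provided it includes the virus in the wash.

Next, I would repeat the 5 L/m²/h runs with and without the pause, keeping the buffer wash identical and collecting it in small fractions. This separates the effect of stopping from that of washing or continued slow flow. Use large-volume plating on the negative fractions so that detection limits are comparable. Then set a minimum flux and maximum pause, validate that worst case, and either count the wash in the product pool or discard it after an interruption.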